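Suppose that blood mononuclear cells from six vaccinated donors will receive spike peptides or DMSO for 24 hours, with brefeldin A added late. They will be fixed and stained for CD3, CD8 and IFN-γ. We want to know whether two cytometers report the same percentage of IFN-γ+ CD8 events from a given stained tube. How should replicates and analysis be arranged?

A count based on one signal invites the question of what else produces it. Bile acid pathway genes in stool, for example, can overstate a community's capacity, probably because bacteria without the pathway carry similar ones. Likewise, in day-long cultures, IFN-γ from specific T cells induces production by mucosal-associated invariant T, γδ and NK cells. DMSO subtraction and CD69 gating leave this in, so estimating antigen-specific frequency requires lineage exclusions or about eight hours of stimulation.

The error, however, requires attributing the signal to a particular population. This comparison asks only whether two instruments agree about the same suspension. Bystanders will probably be present, but are valid fluorescent events for both.

Keep the culture and panel. Mix and split each tube, acquire duplicate aliquots on each instrument that day, alternate the order, and examine paired differences using equivalent gates.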